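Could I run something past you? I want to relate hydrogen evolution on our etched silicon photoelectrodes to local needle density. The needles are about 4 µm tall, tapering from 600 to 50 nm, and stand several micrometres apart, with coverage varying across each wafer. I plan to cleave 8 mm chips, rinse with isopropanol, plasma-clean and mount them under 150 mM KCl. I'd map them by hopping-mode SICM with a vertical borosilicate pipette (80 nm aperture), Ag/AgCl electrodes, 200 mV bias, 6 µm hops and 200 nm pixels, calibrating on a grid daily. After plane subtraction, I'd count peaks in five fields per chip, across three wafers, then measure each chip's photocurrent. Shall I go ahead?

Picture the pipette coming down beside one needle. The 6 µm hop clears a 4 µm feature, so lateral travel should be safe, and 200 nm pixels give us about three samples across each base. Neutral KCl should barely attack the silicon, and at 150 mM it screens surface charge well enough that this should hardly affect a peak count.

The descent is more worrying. A height is logged only when the current falls to the setpoint, so which part of a needle would make it fall? The radius shrinks by 275 nm over 4 µm, putting the walls about four degrees from vertical. They run almost parallel to the pipette and leave the space below its opening largely clear. The only part facing the aperture is the 50 nm apex, which is narrower than the 80 nm opening and will usually fall between points on a 200 nm raster.

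Most approaches may therefore register nothing until they near the substrate. Instead of widened but countable peaks, we risk a nearly flat map of a chip covered in intact needles. We would read that as low density and compare photocurrent with numbers that mostly reflect which needles happened to be bent or blunt enough to detect. Smaller pixels would not improve sensitivity to the walls, and a calibration grid, with its flat tops, would give no warning. Tilting the approach so that the aperture partly faces the flanks should help, but it brings shadowing and coordinate corrections that a simple count does not need.

I would replace the SICM mapping with SEM, keeping five fields per chip across the three wafers. We should image after measuring photocurrent, so that carbon deposited by the beam cannot affect hydrogen evolution.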